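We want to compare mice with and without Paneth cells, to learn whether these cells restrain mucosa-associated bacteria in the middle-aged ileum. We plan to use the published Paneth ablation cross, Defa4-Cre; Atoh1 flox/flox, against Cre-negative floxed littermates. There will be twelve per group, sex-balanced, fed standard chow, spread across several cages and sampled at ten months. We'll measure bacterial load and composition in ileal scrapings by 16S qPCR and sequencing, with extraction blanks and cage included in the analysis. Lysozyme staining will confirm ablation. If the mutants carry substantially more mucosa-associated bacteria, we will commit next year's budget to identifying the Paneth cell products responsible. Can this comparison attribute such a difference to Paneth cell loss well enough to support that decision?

Attribution requires that the bacterial difference be real and that the genotype produce it through Paneth cell loss.

The first requirement is well covered. Littermates, balanced sexes and several cages, with cage in the analysis, address maternal and housing effects. Extraction blanks address contamination, and qPCR supplies the load information that sequencing alone lacks. Twelve per group is reasonable for a substantial difference. Lysozyme staining at sampling would reveal ablation that was incomplete or had faded with age.

The second requirement depends on where Atoh1 is deleted. Atoh1 is needed for the whole intestinal secretory lineage, including goblet and enteroendocrine cells, so specificity rests entirely on the Cre driver. Defa4 is strongly associated with Paneth cells, but Paneth and goblet cells share precursors, and even brief Cre expression deletes permanently. Paneth-lineage cells can also regain stem cell behavior under some conditions. Any Atoh1-deleted stem cell that took over a crypt would continuously supply epithelium lacking all secretory cells, and such patches could accumulate over ten months. The cross being published does not establish its specificity in the ileum at that age.

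The extent of any such loss is unknown, but its consequence would bear directly on the result. Fewer goblet cells would mean a weaker mucus barrier, which could increase bacteria at the epithelium and alter their composition independently of Paneth products. Lysozyme staining would look the same under either explanation, and Cre-negative littermates would not separate them. A year could then be spent searching the wrong cell type.

The two explanations do predict different tissue. Selective ablation should leave the other secretory cells in place, whereas broader deletion should produce goblet depletion, either diffusely or in whole crypt-villus units. This can be examined in the same animals, using sections adjacent to those stained for lysozyme.

The comparison as planned is therefore not quite sufficient for the budget decision. It should proceed with one addition, a blinded count of goblet cells by MUC2 or Alcian blue staining along long stretches of the ten-month ileum. The budget should be committed to Paneth products only if the bacterial increase occurs in mutants whose goblet cells are preserved.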